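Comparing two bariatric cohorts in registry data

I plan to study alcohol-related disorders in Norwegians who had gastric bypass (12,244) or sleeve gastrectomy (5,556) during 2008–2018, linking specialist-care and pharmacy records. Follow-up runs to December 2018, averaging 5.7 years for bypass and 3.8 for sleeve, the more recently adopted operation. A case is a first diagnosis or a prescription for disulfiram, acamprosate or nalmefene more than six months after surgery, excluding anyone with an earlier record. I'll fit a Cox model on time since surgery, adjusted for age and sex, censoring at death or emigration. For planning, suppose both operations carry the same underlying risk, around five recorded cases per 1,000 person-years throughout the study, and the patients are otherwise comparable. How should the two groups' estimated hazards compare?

The most visible imbalance is follow-up. Bypass patients have had longer to become cases, so roughly 2.6% of them will be recorded against 1.7% of sleeve patients, allowing for the first six months. That would mislead in a comparison of proportions. Your Cox model, however, compares each case with people still under observation at the same time since surgery, so earlier administrative censoring of sleeve patients costs precision without creating a difference. The late years, when mostly bypass patients remain, simply contribute little to the comparison.

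Calendar period deserves separate thought, because at any given time since surgery the sleeve patients are being observed in later years. Changes in coding or prescribing, such as the arrival of nalmefene, could then look like a procedure effect, as could a longer look-back for excluding earlier cases. For that to matter, recorded incidence would have to vary with period. With the cohorts only about two years apart on average, even a 5% annual trend would shift the ratio by only about 10%. You have stipulated a steady recorded rate and comparable patients, so this bias has nothing to act on here, although adding year of surgery is a sensible check in the real data.

The two estimated hazards should therefore be about equal, near five per 1,000 person-years, with a hazard ratio close to 1. Starting the time at risk six months after surgery in both groups, I would expect roughly 320 bypass cases and 90 sleeve cases. That gives a standard error of about 0.12 for the log hazard ratio and a 95% interval of roughly 0.8 to 1.26 around an estimate of 1. The shorter sleeve follow-up widens that interval but does not shift it.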